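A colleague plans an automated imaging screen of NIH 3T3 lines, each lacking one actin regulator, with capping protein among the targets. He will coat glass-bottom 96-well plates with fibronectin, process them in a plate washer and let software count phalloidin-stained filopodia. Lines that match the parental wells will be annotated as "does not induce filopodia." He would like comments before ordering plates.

Give the capping protein knockout and the parental line additional wells coated with poly-L-lysine or left bare. As designed, the screen will mislabel this knockout. It makes numerous filopodia on those weakly adhesive surfaces, yet on fibronectin it becomes packed with stress fibers and gains focal adhesions. Accurate software and extra replicate wells would only reproduce the misleading negative.

The washer also needs attention, since the knockouts attach poorly in the added wells. Use slow dispensing and aspiration, or process the plates by hand, and check that cells remain. Hold serum and the interval before fixation constant, and score each line against parental wells with the same surface.

The effect is established for capping protein knockout in NIH 3T3 cells. Other actin perturbations could behave similarly, so include the remaining lines on the second surface if there is room, and otherwise label their negatives "on fibronectin."

Accept clear hits from either surface, recording which one, and order enough plates for the expanded layout.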